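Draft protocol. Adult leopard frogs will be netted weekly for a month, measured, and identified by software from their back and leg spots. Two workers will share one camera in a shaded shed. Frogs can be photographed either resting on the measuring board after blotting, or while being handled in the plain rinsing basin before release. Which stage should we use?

Comments. The spots lie on a ridged body with folding limbs. On any such object, shadows can be matched as though they were markings, while folds conceal the real pattern. On the board, skin ridges and tucked thighs would probably make some recaptures look new. That is inferred from agile frogs, so check how verified recaptures rank in a realistically sized database.

Use the basin stage, with the frog submerged to suppress gloss and shadows, and held to display its legs consistently.

1. Rinse the frog in a separate bath.
2. Add enough clean, amphibian-safe water to the basin to cover it.
3. Have one worker submerge it briefly by the ankles, back upwards.
4. Draw the legs gently back without twisting or fully straightening them.
5. Photograph square to the back, through still water, without flash.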